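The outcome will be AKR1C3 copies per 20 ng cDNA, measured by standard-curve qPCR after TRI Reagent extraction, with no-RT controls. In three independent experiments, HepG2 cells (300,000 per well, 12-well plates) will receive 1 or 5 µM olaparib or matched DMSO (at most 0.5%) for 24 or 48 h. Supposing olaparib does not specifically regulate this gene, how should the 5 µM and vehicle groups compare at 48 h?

Olaparib can cause replication-associated DNA damage, so the first consideration is whether toxicity could shift AKR1C3 without any specific regulation. For that to happen, a large share of the harvested cells would have to be dying or severely stressed, enough to change the composition of their RNA. That is unlikely here. HepG2 cells are not BRCA-deficient, and killing by PARP inhibition in repair-competent cells generally takes higher concentrations or many days of exposure. Forty-eight hours covers only about one to two doublings, so 5 µM should at most slow growth modestly and leave a largely viable monolayer.

A modest drop in cell number would lower the RNA yield per well, but the result is expressed per 20 ng of cDNA. Each reaction therefore receives the same amount of material regardless of how many cells supplied it. Any effect of DMSO is shared by the matched vehicle group, and the no-RT controls will show whether genomic DNA contributes to the signal. Ordinary variation in RNA quantification, reverse transcription and pipetting will remain, giving differences of roughly a few tens of percent with no consistent direction across the three experiments.

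Without specific regulation, the 5 µM and vehicle groups should have about the same number of AKR1C3 copies per 20 ng cDNA at 48 h, with a treated-to-vehicle ratio close to 1.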